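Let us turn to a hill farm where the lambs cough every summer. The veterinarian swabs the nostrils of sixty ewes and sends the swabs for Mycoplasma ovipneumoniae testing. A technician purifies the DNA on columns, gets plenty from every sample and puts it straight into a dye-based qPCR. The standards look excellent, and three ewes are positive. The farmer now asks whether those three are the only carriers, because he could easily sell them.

He should wait, because clean standards say nothing about inhibition in the samples. Nasal extracts can remain so inhibitory after a column that adding less DNA finds several times more positives. Tenfold dilution costs about 3.3 cycles, and it wins whenever it relieves a longer delay.

So rerun all sixty, neat and at 1:10, accepting either well if the melt peak is correct. Subtract neat Cq from diluted Cq. A value clearly below 3.3 indicates inhibition. Above all, count the dilution-only positives against the neat-only positives, since the worst samples give no neat Cq to subtract. The evidence here is narrow, so let those counts decide. If nothing is rescued and the difference is near 3.3, stay with neat DNA.

Even after dilution, nasal swabs can miss most carriers. To answer this farmer, go back and sample the nasopharynx, passing a long swab ventromedially about as far as the inner corner of the eye. You get more target and less inhibition. Test those extracts both ways too.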